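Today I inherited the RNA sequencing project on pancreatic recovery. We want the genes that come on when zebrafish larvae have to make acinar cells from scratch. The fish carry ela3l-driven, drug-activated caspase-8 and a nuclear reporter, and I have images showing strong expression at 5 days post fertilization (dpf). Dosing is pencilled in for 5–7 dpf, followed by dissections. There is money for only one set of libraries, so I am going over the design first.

Dosing as soon as the reporter looks strong is the standard move, but it could leave me sequencing the expansion of survivors. Acinar tissue is still multiplying fast at that age. Several percent would persist, probably young cells that activate ela3l after washout, and they would soon divide.

I will wait for that growth to subside and give 5 µM AP20187 from 7 to 9 dpf. Before paying for libraries, I will image siblings every second day from washout through day 8, with EdU for the preceding 48 hours. At days 2–4, treated volume divided by same-age control volume should be near zero, with hardly any reporter-positive nuclei and reduced ela3l and trypsin by qPCR. Frequent EdU-positive acinar cells by day 4 would tell me to postpone dosing further. A higher concentration would miss the same cells.

The libraries should cover both the roughly four-day lag and the acceleration at days 6–8. The few ptf1a-positive, ela3l-negative cells in the pancreatic head are the likely source, though I cannot claim that without lineage tracing.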